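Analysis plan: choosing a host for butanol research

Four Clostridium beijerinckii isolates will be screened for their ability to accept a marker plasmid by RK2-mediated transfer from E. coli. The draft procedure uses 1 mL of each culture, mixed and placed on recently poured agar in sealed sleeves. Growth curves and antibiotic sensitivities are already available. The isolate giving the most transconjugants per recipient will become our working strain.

Wet, small matings could make usable isolates look unreceptive, because transfer is rare and needs stable contact. We will instead dry plates unsealed at 37 °C for one to two days and make them anaerobic. Cells from about 40 mL of each partner will be spread in roughly 100 µL altogether and allowed to dry completely during overnight anaerobic incubation, without sleeves. These conditions come from limited experience with C. ljungdahlii, so before ranking isolates we will compare fresh and dried plates at two volumes, using equal cell numbers in triplicate.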